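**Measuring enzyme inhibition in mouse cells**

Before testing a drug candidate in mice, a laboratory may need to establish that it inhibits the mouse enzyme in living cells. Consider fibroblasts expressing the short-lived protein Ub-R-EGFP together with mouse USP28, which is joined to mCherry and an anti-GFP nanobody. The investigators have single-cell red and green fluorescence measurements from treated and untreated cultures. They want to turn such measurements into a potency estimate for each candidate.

Green fluorescence accumulates whenever the reporter escapes the proteasome. A recruited deubiquitinase promotes escape by removing ubiquitin, but a tightly bound fusion can also protect the reporter without catalysis, possibly by shielding it. This second effect can supply nearly the whole signal and exceed that of the nanobody alone. Potent inhibitors then appear inactive, and subtracting the true background leaves little to measure. The remedy is to weaken binding until rescue requires catalysis.

First, test the untethered enzyme, since recruitment is unnecessary if it already rescues well. Otherwise, join vhhGFP4 carrying R35Q to mCherry and then the enzyme. Identify the residue as the arginine just before the conserved framework 2 tryptophan. E103Q is an alternative, but the double mutant recruits too poorly. With another binder, screen several single interface substitutions.

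Second, prepare every candidate with active enzyme, dead enzyme and no enzyme. Group transfected cells into logarithmic mCherry bins and fit mean EGFP against mean mCherry with a four-parameter logistic curve. Interpolate M, the mCherry level at which EGFP crosses a threshold set from untransfected cells. Relative activity equals M(reference)/M(test), which corrects for expression.

Third, select the variant that best separates active from dead enzyme while remaining bright. A bright dead fusion calls for weaker binding, whereas an active fusion resembling untethered enzyme needs stronger binding. Verify that a validated inhibitor reduces EGFP.

Finally, establish stable pools and apply a dilution series for 16–24 hours. Fit EGFP relative to untreated cells against concentration to obtain the IC50, and counterscreen with a second tethered deubiquitinase for nonspecific effects.

Support for this design is limited to truncated USP7 and USP28 in 293T cells, so the active-versus-dead comparison is essential in fibroblasts and for full-length proteins. The reporter also depends on K48-linked chains and bypasses natural substrate recognition. Cellular potencies may be much weaker than biochemical ones and may rank differently.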